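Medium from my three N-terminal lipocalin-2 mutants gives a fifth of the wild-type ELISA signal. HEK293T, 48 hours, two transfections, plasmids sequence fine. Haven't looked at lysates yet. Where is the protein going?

My best bet is that it's being retained or degraded inside the cells. Changes in or just after the signal peptide can impair ER entry or cleavage, and the resulting protein is often cleared by the proteasome. A close second is that it's secreted normally but your ELISA sees it poorly, especially if all three mutations could affect one monoclonal epitope. Misfolding after ER entry comes next, with lower expression less likely.

The quickest test is a reducing Western of matched fractions of medium and lysate, including wild type and empty vector. Use a polyclonal antibody or one against a distant epitope. Switch to Opti-MEM for the last 16 to 24 hours so albumin doesn't distort the gel, and cotransfect a little GFP to check delivery. Expect about 25 kDa, dropping a few kDa with PNGase F.

If the medium bands are equal, it's the ELISA, so change the antibody pair or quantify by blot. If the mutants accumulate in the lysate, digest with Endo H. A sensitive band has entered the ER and stalled, and if it remains about 2 kDa above deglycosylated wild type, the signal peptide is probably still attached. A band that shifts with neither enzyme probably never entered. For entry or cleavage problems, compare the constructs in SignalP and restore the first few mature residues or try another leader. For correctly cleaved but retained protein, try 30 to 32 °C or gentler substitutions.

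If both fractions are faint, add 10 µM MG132 for four to six hours before lysis. Recovery points to degradation. Blot the insoluble pellet too, since aggregates are easily thrown away. If nothing turns up, check the mRNA, re-prep the plasmids and confirm that your design preserved the Kozak context.

If the antibodies leave it ambiguous, put HiBiT on the C-terminus of all four constructs and measure the secreted fraction directly.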